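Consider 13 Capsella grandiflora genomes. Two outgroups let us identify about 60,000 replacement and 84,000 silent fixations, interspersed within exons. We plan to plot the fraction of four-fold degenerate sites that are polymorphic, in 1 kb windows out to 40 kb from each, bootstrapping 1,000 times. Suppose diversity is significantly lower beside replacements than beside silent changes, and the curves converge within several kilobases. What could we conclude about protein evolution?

Picture our two curves. A beneficial replacement drags linked sequence to fixation, leaving a diversity trough that recombination keeps narrow. Silent fixations show us what the neighbourhood of a largely neutral substitution looks like.

Could mutation rate open the gap? Substitutions do favour mutable regions, but both classes are ascertained that way and are interspersed within exons. We would need mutation rates around replacements to be systematically lower, over kilobases, by the full proportional size of the dip. Their shared neighbourhoods make that unlikely, and dividing diversity by four-fold outgroup divergence would confirm it.

What about background selection? It lowers diversity near both classes. Replacements also accumulate preferentially in less constrained genes, where it should be weaker, so any mismatch would more likely hide our trough than create it.

We can therefore conclude that recurrent sweeps are the likeliest explanation, and that an appreciable share of amino-acid fixations were driven by positive selection. Convergence within several kilobases fits a large, outcrossing population with effective recombination. Only relatively recent sweeps leave this signal, and it is an average, so we cannot identify individual adaptive changes or estimate their fraction and strength without fitting a sweep model.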